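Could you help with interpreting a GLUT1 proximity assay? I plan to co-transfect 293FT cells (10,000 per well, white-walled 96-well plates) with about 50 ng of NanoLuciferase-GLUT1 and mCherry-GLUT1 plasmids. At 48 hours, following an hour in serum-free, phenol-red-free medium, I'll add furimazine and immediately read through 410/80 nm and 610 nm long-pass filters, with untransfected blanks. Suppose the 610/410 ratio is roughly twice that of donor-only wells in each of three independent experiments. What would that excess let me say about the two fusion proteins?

I first wonder what else could put light in the red channel. NanoLuciferase has a faint red tail, but the donor-only ratio already accounts for that, provided both channels are well above the blanks.

Could light bouncing around the white well excite distant mCherry instead? To double the ratio, that would have to match the donor's red tail, roughly a few tenths of a percent of its output. Even at 10 µM mCherry, a cell layer 10 µm thick would absorb only roughly 0.01% of this mostly blue light per pass and re-emit about a fifth of that. Several reflections still leave it well short, so I can set this aside.

That leaves real resonance transfer, and I have to ask why the tags are close. Both fusions are overexpressed and confined to membranes, where random encounters can produce transfer without binding. Because the donor-only baseline is so low, doubling it takes little transfer, and crowding could plausibly supply a substantial part.

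I would therefore read the excess as reproducible energy transfer, showing that some NanoLuciferase-GLUT1 and mCherry-GLUT1 molecules lie within about 10 nm of each other in living cells. That is consistent with self-association, although it gives neither the oligomer size nor its location in the cell. To claim specific association, I would titrate the acceptor at a fixed, low donor level and look for a saturating signal above that from an unrelated membrane protein with matched expression and localization.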